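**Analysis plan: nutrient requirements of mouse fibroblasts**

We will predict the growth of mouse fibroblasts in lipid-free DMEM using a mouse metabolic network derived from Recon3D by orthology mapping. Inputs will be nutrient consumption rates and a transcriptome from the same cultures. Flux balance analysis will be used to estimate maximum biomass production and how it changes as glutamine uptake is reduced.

Growth under default bounds will not be accepted as a baseline. In human Recon3D 3.01, a triglyceride sink supplies lipid and conceals the model's inability to make the generic acyl groups Rtotal, Rtotal2 and Rtotal3 from real acyl-CoAs. Our derivative may have inherited this gap, so the first two steps decide whether it needs repair.

1. We will close sinks, demands and all uptake except medium components and oxygen, then maximise biomass without expression limits. If the model grows, we will skip the patch and go to step 6.

2. If it does not grow, we will temporarily open only the triglyceride source. If growth returns, we will close the source and try the patch below first. If it does not return, we will search for another missing nutrient or blocked precursor.

3. The patch will add 1 stearoyl-CoA + 1 palmitoyl-CoA + 1 oleoyl-CoA + 1 octadecadienoyl-CoA ↔ 4 Rtotal-CoA. The equal contributions will be recorded as an assumption.

4. Reversible reactions will join the Rtotal, Rtotal2 and Rtotal3 forms into one pool.

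5. We will verify that the mouse network can produce each donor, including the selected octadecadienoyl isomer, because the pool cannot run if any one is blocked.

6. We will require growth on the medium, and no production of ATP or carbon when all uptake is closed.

7. Expression limits will be added last. If they eliminate growth, we will inspect Sptlc3 first, since a zero for its human counterpart blocks SERPT in the parent model.

If the model fails these checks, we will trace the remaining blocked precursor or leak before making predictions. If it passes, we will freeze that version, with sinks and demands closed, and use it for the glutamine series.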